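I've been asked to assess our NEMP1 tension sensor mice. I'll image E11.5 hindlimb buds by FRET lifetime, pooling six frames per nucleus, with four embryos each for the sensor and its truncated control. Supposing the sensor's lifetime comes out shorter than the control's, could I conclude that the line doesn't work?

That verdict would rest on one heavily modified comparator. When a comparator raises the readout unaided, real signal gets buried. I remember that repair blockers used to reveal DNA damage also lift the control baseline in differentiated airway cultures, whose extra susceptibility is unexplained.

Here the modification is truncation and the signal is a longer lifetime. On limited evidence, truncated NEMP1 reads longer than a working sensor in limb buds, so I might abandon good mice.

The order alone can't establish failure. I'll examine the control's localisation and regional stability, include donor-only tissue, and exclude the fast, probably autofluorescent component using a whole-field fit. Then I'll judge the sensor by perturbing it: Rho-kinase inhibition should shorten its mean lifetime relative to vehicle, and micro-aspiration should lengthen it.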